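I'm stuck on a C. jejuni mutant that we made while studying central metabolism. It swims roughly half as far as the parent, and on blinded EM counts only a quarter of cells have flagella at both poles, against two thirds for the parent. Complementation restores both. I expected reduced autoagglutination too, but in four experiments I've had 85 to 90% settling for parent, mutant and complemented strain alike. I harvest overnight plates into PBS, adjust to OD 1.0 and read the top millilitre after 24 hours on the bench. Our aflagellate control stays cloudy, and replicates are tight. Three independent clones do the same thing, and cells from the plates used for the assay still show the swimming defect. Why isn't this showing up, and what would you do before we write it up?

PBS is probably hiding a partial defect. It shows complete loss of flagella well, but a partly flagellated mutant can settle as fully as its parent by 24 hours. It is also possible that one flagellum is enough for normal agglutination. Your controls and clones make a technical failure or reversion unlikely.

Before writing up, I would do the following:

1. Repeat in Mueller-Hinton broth with 0.002% Tween-20 (10 µL of 1% stock per 5 mL) at OD600 1.0, alongside PBS and plain broth. Read at 24 hours, as the gap can close by 48. The detergent may weaken adhesion enough to expose slower agglutination, though that is unproven and it may not work for every mutant.
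2. Run a time course with parent, mutant, complemented strain and aflagellate control, reading at 0, 0.5, 1, 2, 4, 6 and 24 hours. Use a separate tube for each time point, since sampling disturbs settling, and hold the temperature constant. Compare time to half maximal settling across three independent experiments.
3. If the curves overlap, repeat at starting ODs of 0.5 and 0.25. Fewer collisions slow aggregation and can expose a modest defect.
4. Rescore your existing EM images for zero, one or two flagella. If most mutant cells retain one, preserved agglutination is unsurprising, whereas many bare cells would make a delay more likely.

A reduction or delay that repeats with fresh cultures and that complementation corrects is a real defect. If the strains still match, stop there and report reduced swimming and bipolar flagellation with no detectable change in autoagglutination under these conditions. Either way, report every medium tried. Since this is a metabolic mutant, include a growth curve too, because slower growth can also shrink halos.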